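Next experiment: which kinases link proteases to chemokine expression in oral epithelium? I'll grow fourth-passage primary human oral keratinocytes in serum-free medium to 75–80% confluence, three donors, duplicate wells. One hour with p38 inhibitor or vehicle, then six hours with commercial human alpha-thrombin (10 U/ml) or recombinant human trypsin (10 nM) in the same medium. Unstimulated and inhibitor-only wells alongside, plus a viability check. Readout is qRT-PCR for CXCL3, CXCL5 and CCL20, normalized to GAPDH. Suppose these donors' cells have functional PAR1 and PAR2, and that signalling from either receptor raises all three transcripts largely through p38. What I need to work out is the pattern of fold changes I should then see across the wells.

Thrombin cleaves PAR1 and trypsin mainly cleaves PAR2. Both doses are adequate, there are no serum antiproteases to quench them, and six hours allows transcripts to accumulate. The inhibitor stays in the medium, so p38 remains blocked throughout.

Could endotoxin in the proteases induce the same chemokines through TLR4? Thrombin at 10 U/ml is roughly 3 μg/ml of protein, and 10 nM trypsin is about 0.24 μg/ml. Even allowing 1 EU per μg, that gives roughly 0.3 and 0.02 ng/ml of endotoxin. Oral keratinocytes respond weakly to LPS, generally needing orders of magnitude more, and serum-free medium lacks the serum LBP and soluble CD14 that help cells detect traces. That is too little to shape the result.

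I'll average the duplicates and express GAPDH-normalized values relative to each donor's unstimulated vehicle wells, which are set to 1. The size of induction will vary by donor and transcript, but the direction should agree.

Inhibitor-only wells should sit near 1, or somewhat below if p38 supports basal expression, with viability preserved. Thrombin and trypsin with vehicle should each raise CXCL3, CXCL5 and CCL20 clearly above 1. With the p38 inhibitor, most of each rise should disappear for both proteases, leaving all three transcripts near or modestly above the inhibitor-only level.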